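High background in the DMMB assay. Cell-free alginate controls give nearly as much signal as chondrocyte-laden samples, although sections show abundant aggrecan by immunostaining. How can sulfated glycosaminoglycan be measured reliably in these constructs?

Run the DMMB assay at pH 1.5. At the usual pH of about 3, alginate's carboxyl groups bind the dye. At 1.5 they are largely protonated, while sulfated GAG stays charged.

Dissolve the constructs in 55 mM sodium citrate with 150 mM NaCl, then digest overnight at 60°C with 125 µg/mL papain, 5 mM cysteine and 5 mM EDTA at pH 6.5. Digest the whole suspension, since much of the aggrecan stays with the cells.

Adjust your usual dye to pH 1.5 with HCl, add 200 µL to 20 µL of digest, and read immediately, subtracting the absorbance at 595 nm from that at 525 nm. Sensitivity will be somewhat lower. Make chondroitin sulfate standards (0 to 100 µg/mL) in cell-free construct digest, keeping alginate equal in every well.

Before running everything, check that blanks read close to buffer and that a spike gives 80 to 120% recovery. If samples remain low despite good recovery, use a smaller digest volume and assay spent medium, because strong immunostaining can reflect modest amounts of GAG.

If background persists, digest with chondroitinase ABC, which leaves alginate intact, and measure the released disaccharides by HPLC.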